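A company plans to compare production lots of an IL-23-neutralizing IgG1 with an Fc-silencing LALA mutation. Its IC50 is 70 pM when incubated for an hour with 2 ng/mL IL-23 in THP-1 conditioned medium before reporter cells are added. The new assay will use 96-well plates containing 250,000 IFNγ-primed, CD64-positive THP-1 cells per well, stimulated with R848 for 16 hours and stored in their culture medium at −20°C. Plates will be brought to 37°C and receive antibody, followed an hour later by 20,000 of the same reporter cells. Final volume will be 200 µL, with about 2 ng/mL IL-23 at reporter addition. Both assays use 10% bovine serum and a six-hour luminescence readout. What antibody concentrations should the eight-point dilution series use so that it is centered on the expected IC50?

The obvious starting point is 70 pM, since the IL-23 concentration, reporter cells, serum and timing all match. At roughly 60 kDa, 2 ng/mL IL-23 is 2 µg/L ÷ 60,000 g/mol ≈ 33 pM. The question is whether the THP-1 material now left in the wells changes how much antibody is needed.

CD64 could capture a dilute IgG1. Assuming 50,000 receptors per cell, 250,000 × 50,000 = 1.25 × 10¹⁰ sites, and dividing by (6 × 10²³ × 0.0002 L) gives about 100 pM. Those receptors may survive freezing, and bovine IgG is an unreliable blocker. However, LALA greatly weakens binding. Even with a dissociation constant as tight as 10 nM, only about 0.1 ÷ 10 = 1% of the antibody would be captured.

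Continued IL-23 secretion is unlikely, because freezing at −20°C without cryoprotectant should kill nearly all the cells. Secreted cytokines and free p40 were plausibly present in the original conditioned medium too.

Freezing also ruptures the cells, though, releasing contents that conditioned medium largely lacks. Any released IL-23 is already included in your 2 ng/mL. Intracellular subunits could compete for antibody, but after 16 hours of secretion that pool is probably modest. Released proteases face serum inhibitors, neutral pH and a fairly resistant IgG.

Could the lysate alter the readout? At about 1 pL per cell, 250,000 cells contribute 0.25 µL, or 0.25 ÷ 200 ≈ 0.1% of the well. That might affect signal amplitude, but gives little reason to expect a large shift in the midpoint.

I would therefore center on 70 pM with threefold steps, running from 70 × 3^3.5 ≈ 3,300 pM downward: approximately 3,300, 1,100, 370, 120, 41, 14, 4.5 and 1.5 pM, as final concentrations in 200 µL. I am fairly confident that the IC50 will fall within two- to threefold of 70 pM.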